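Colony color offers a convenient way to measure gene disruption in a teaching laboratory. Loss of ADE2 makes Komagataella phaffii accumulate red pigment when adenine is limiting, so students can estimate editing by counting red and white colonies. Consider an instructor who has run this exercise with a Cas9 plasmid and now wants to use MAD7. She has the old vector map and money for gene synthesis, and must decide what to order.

She should order MAD7 ending in the nuclear localization signal of the yeast's own Set7 protein. Carrying over the SV40 signal from Cas9 would probably leave the plates almost entirely white. The DNA encoding the nuclease matters too: different human codon optimizations, all bearing Set7, can differ about fourfold in editing. Gene and signal are therefore specified as one unit, copied base for base from a validated construct, with vendor reoptimization prohibited. If none is available, she should compare several versions. Because results at ADE2 are not assured, she should count a trial plate before class.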